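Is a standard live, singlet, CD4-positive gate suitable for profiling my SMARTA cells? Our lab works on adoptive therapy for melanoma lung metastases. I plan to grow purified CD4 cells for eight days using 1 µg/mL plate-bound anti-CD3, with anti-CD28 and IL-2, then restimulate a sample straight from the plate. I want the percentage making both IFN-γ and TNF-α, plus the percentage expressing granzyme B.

Yes, that gate suits this experiment. CD4 gating becomes misleading when these cells have spent a week in cyclophosphamide-treated mice with melanoma lung metastases. Many donors there lack CD4 and have a different cytokine and granzyme profile, so they have to be identified by congenic marker first. Strong anti-CD3 stimulation can also produce a CD4-negative minority in a dish.

Your cells, however, will come directly from culture on 1 µg/mL anti-CD3. With that weaker stimulation, almost all keep CD4, and the few outside your gate will barely move either percentage.

Gate lymphocytes, singlets, live cells and then CD4-positive cells. Use an unstimulated well to set the cytokine boundaries and a suitable negative control for granzyme B. Divide the number of IFN-γ and TNF-α double-positive events by the number of live CD4-positive events, and do likewise for granzyme B. Write down purity and CD4 expression as you would for any batch.

Go ahead with your standard gate, and report the results as the profile of the day-eight culture.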